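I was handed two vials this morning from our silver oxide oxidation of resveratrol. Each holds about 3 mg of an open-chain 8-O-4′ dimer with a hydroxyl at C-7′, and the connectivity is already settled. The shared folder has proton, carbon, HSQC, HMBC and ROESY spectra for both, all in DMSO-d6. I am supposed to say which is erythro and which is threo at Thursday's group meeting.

My first instinct is to read J(7′,8′) and apply the neolignan rule, 7–9 Hz for threo and 3–4 Hz for erythro. But that comes mainly from chloroform spectra. In DMSO I should expect both vials to sit a little above 6 Hz, so I could easily call the erythro sample threo. ROESY won't separate them either. Rotational averaging is the likely cause, though that is unproven.

So I need the carbons. Once I've confirmed that the samples were run identically, I'll use HSQC and HMBC to find C-7′ near 76 ppm and C-8′ near 83–84 ppm. Whichever vial has both signals higher, by around 0.5–1 ppm, gets pencilled in as threo.

That is a slim margin, so I'll dry both samples and rerun them in acetone-d6. My threo candidate should show about 7 Hz and its partner just under 6 Hz. I'll read the H-8′ doublet, since the hydroxyl can split H-7′ further. This check has little precedent, and if it contradicts the carbons, I'll present the labels as tentative. Either way, I can claim only relative configuration.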